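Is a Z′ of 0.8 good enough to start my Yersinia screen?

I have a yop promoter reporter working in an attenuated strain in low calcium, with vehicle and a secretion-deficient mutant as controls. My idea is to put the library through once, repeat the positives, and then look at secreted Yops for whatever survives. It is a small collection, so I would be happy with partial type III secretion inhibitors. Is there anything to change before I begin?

Make secretion itself the primary readout for the whole collection. Your reporter depends on a secretion block feeding back on transcription, and that apparently takes about 70% inhibition or more. Compounds giving 30–50% can leave it flat and would never reach your gels. A generous cutoff or qPCR is unlikely to retrieve them, and rescue of growth arrest is another indirect readout that is unproven as a backup.

Start with calibration, since your Z′ describes only total loss of secretion. Run dilutions of known inhibitors, one of them partial, and compare each assay with gels. Evidence for the threshold is sparse and the miss rate is unknown. If your reporter turns out to track partial inhibition, it is fine to use.

For the screen, grow cells expressing a YopM–β-lactamase fusion at 26 °C in low calcium, and put 25 µl in each well of 384-well plates. Give them about 50 µM compound and two hours at 37 °C. Pellet the cells, add 10 µl of supernatant to 10 µl of nitrocefin at 500 µg/ml, wait 30 minutes and read absorbance (A) at 490 nm.

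After accounting for density, inhibition equals 1 − (A_compound − A_null)/(A_vehicle − A_null), where null is your mutant. Let replicate noise set the cutoff, with about 30% as the goal, and pursue reproducible hits even if transcription is normal. Rule out toxicity and β-lactamase inhibition, then examine native proteins on gels, covering both translocators and effectors.

Your reporter is useful for sorting these hits. If one lowers it, repeat in high calcium at 37 °C, including an lcrF deletion to prove that a further drop is measurable. An effect confined to low calcium points to feedback. An effect in both points to expression, and calls for checking unrelated genes and virulence plasmid copy number.

Finish with translocation assays, inspecting the host cells for damage. Both broth assays will miss compounds that block only translocation, which take a cell-based screen to find.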